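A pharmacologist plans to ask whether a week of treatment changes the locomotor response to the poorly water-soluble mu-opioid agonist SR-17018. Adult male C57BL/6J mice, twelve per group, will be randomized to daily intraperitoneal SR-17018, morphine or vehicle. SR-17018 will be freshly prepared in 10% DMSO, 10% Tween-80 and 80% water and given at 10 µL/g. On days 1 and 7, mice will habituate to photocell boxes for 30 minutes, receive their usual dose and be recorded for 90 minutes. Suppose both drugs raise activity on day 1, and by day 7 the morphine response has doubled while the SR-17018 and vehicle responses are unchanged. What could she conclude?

She could conclude that a week of daily morphine produced locomotor sensitization, whereas SR-17018, at this dose and schedule, stimulated activity without detectable sensitization or tolerance. She should support this with the treatment-by-day interaction and report each group's change with a confidence interval.

The day 1 response shows that SR-17018 was delivered at an active dose. The stable vehicle group shows that repeated injection and familiarity with the boxes did not shift activity, and the doubling with morphine shows that the protocol can reveal sensitization.

With such a poorly soluble compound, one might wonder whether precipitation in the abdomen lowered brain exposure by day 7 and concealed a growing response. That would require absorption to fall progressively, and by just enough to cancel the sensitization. Each dose is freshly prepared in the same vehicle and spreads over a large peritoneal surface, so any fraction that precipitates should be similar on both test days. Leftover material dissolving slowly would tend to add exposure. Precipitation is therefore an unlikely explanation, and the contrast with morphine stands.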